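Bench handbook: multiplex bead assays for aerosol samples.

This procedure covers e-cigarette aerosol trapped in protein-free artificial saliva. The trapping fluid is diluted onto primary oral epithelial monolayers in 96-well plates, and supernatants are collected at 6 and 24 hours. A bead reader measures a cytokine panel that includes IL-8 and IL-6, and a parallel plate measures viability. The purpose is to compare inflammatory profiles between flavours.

Trapping fluid is usually accepted if cells survive it, yet saliva salts alone can multiply IL-8 as much as about 15-fold in viable cells.

1. Run aerosol-free saliva at 1, 2.5, 5, 10 and 20%, because background depends on dose.
2. Divide by medium controls for every cytokine and time, because responses differ.
3. Keep the highest percentage within limits preset from control variability, to avoid masking. Failing that, trap in medium or qualify 3D tissue, which seems less reactive.
4. Fix that percentage throughout and divide samples by matched blanks, to isolate the aerosol's effect.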